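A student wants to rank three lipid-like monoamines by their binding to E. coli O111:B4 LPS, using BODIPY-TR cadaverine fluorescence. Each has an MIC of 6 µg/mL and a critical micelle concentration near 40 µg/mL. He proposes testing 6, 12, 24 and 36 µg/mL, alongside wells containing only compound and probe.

Question 1. Which concentrations would serve him better?

He should use 0.75, 1.5, 3 and 6 µg/mL. Displacement can be substantial at a quarter of the MIC, whereas readings from twice the MIC can understate binding.

Question 2. Why are his precautions insufficient?

Mixed amine–LPS micelles probably quench the released probe, even below the pure amine's critical micelle concentration. His controls cannot form them.

Question 3. How should he confirm this thinly supported range?

He should titrate one amine to 24 µg/mL with LPS, locate the peak, and rank only rising responses at matched molarity.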